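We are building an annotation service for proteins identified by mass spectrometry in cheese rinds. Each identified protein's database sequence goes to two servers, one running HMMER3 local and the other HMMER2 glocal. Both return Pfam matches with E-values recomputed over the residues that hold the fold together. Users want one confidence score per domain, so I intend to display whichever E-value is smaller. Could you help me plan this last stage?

Taking the smaller value would favor HMMER3's mistakes. With this rescoring, its reported false matches tend to look stronger than HMMER2's, and it needs a cutoff roughly 100 to 1,000 times lower to pass the same fraction. That range is provisional, so measure it on your servers.

1. Submit sequences of known superfamily to both. Count a match as negative if its model is outside the full set belonging to that superfamily.
2. Build one lookup table per server, giving FPR(t), the fraction of its reported negatives with rescored E ≤ t. Select each cutoff at your target rate. This is what makes the outputs comparable.
3. Before filtering rind matches, pair those sharing a model and at least 90% overlap.
4. Display [(1 − FPR₂) × coverage₂ + (1 − FPR₃) × coverage₃] / 2, using each program's lookup value and model coverage. A missing match contributes zero.
5. Test sensitivity and error counts on unused superfamilies, and rebuild the tables after search settings, software or libraries change.

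Tell users that the score ranks matches and is not a probability of correctness.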